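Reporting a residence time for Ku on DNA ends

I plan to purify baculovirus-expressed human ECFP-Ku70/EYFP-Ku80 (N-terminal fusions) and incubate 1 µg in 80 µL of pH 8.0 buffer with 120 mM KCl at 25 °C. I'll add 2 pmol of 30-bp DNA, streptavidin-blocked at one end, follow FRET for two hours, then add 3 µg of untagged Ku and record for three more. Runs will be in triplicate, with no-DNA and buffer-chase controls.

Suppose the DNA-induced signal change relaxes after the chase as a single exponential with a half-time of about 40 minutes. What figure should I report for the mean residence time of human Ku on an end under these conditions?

Let's follow the tagged Ku. At roughly 205 kDa, we have about 5 pmol competing for 2 pmol of open ends. Streptavidin prevents escape from the far end, and 30 bp leaves little room for a second Ku to trap the first, so relaxation should reflect departure through the entry end.

Once released, tagged Ku can rebind. Our chase supplies about 20 pmol, only a fourfold excess, so roughly a fifth of the ends remain tagged at equilibrium. That mainly changes the plateau. The observed rate exceeds the off-rate by total Ku divided by free Ku, roughly 25/23, a correction below 10%.

Could the tags change release? They sit at the N-termini, away from the DNA-encircling ring, and such fusions generally retain end binding. A substantial change would require them to obstruct threading or add DNA contacts, and neither seems likely, although we should name the construct.

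Finally, we convert the half-time to a mean lifetime: 40 minutes divided by ln 2 is 58 minutes, or roughly 63 allowing for rebinding. We should report a mean residence time of about one hour (off-rate roughly 3 × 10⁻⁴ per second) for tagged human Ku on this substrate at 25 °C, pH 8.0 and 120 mM KCl.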